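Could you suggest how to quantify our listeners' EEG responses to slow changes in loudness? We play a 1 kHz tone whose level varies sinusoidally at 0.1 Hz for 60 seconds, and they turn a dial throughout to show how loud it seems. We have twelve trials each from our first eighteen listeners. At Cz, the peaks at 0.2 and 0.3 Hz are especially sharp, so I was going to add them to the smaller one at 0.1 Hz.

Leave those two peaks out, because continuous rating can create harmonics while barely touching the fundamental. Replay the tones without the dial. Count a harmonic only if it survives, and measure it in those recordings.

Before scoring either condition, remove the brief responses evoked by each rise in loudness, since their repetition can resemble a slow oscillation. Then take trial-averaged log power at 0.1 Hz minus the mean of its two neighboring bins.

Evidence is limited, but sound may leave no reliable fundamental after cleaning. If so, report that, and do not fall back on the harmonics.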